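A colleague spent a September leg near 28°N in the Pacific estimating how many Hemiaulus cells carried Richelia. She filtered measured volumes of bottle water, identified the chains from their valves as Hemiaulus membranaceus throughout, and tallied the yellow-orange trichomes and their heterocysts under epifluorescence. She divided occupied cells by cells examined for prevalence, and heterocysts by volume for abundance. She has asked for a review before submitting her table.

Richelia can be counted on a filter when its fluorescence stands out from that of the host, and in H. membranaceus it shows orange against red chloroplasts. Her procedure suits her material.

The case that would worry a reviewer involves a related diatom, H. hauckii. During summer blooms in the same waters, its symbionts can emit only red light and be obscured by the membrane, so that occupied cells look vacant. Prevalence must then come from living cells gently crushed on glass, with trichomes recognised by shape. However, she identified every chain as H. membranaceus, and its trichomes were in plain view. There is no reason to repeat her work with crushed cells.

Both calculations should stand. Occupied hosts divided by examined hosts gives prevalence, and heterocysts on the whole filter divided by litres filtered gives abundance. She should submit the table with the host species, the volumes and the usual counting uncertainty, bearing in mind that cells in one chain are not independent samples.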